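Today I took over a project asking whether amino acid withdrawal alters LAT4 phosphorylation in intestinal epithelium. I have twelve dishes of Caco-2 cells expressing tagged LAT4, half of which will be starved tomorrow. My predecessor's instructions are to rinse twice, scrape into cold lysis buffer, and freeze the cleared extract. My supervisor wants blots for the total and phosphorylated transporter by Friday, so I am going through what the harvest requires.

Seeing a scraper in a LAT4 protocol makes me pause, because mucosa scraped from an animal's small intestine can yield badly degraded protein. The likely reason is that the blade breaks cells while smearing them with mucus and digestive proteases from the lumen. With that material, I would take the extra time to wash thoroughly and free whole villi with chilled EDTA before lysis.

My cells have grown in dishes, though. They have never been exposed to pancreatic secretions or gut contents, and there are no villi to release. A long detachment would only add handling after a carefully timed treatment.

I will therefore follow the instructions as written. Each dish goes on ice, gets two cold PBS rinses, and is scraped straight into buffer containing protease and phosphatase inhibitors, which are the normal protection against the cells' own enzymes. I will alternate starved and fed dishes, load equal amounts of protein, and compare the phosphorylated signal with total LAT4 after correcting each for loading.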